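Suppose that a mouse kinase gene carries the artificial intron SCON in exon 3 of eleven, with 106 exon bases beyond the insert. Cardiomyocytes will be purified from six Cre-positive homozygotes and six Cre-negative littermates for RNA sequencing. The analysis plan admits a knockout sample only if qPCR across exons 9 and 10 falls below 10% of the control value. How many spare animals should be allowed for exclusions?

Begin with what the exclusion rule measures. It judges a local disruption by counting a remote part of the molecule. Whenever RNA can be processed around an insertion, that remote part may persist in messages that no longer encode the product.

Here the cassette's donor survives Cre and may be spliced onto exon 4, omitting the 106 bases. These messages are frameshifted, but any that escape decay still contain exons 9 and 10. A true null could therefore fail the threshold, as could every spare bred to replace it.

Such skipping can account for essentially all transcripts after recombination. It can also reduce intact message beforehand, while a distant assay looks normal. Evidence from different laboratories is mixed, so a pilot on this allele should precede the breeding estimate.

First confirm that skipping creates an early stop, which is the reason to choose a downstream length not divisible by three. Then measure both the distant junction and the junction of the 106-base segment with exon 4, in wild-type, unrecombined and recombined cells. If the nearer junction vanishes after Cre, residual distant signal is compatible with a null, and protein loss should be confirmed where possible. In that case, rewrite the rule around the nearer junction, and budget spares only for samples likely to fail it.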